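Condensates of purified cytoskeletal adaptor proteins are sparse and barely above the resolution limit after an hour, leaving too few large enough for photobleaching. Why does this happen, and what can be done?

Most likely you are only just above the saturation concentration, so there is little material available to form droplets. Run a small grid with two and four times the protein at 50, 100 and 150 mM salt, counting what the stocks contribute. If protein is limiting, add 2 to 5% PEG 8000, checking that it doesn't arrest recovery. For autoinhibited adaptors, an activating mutation or binding partner may help more, and the partner ratio is worth varying. If yours are talin and vinculin alone, try vinculin N773A/E775A with K944Q/R945Q/K1061Q added, since the double mutant loosens only one of its two head–tail contacts.

The next possibility is that droplets stick to the glass before they can merge, or that protein is lost to the surfaces. Use PEG-passivated glass and low-binding tubes. A deeper well helps because more droplets settle onto the same area, and spinning the plate at a few hundred g for a couple of minutes speeds that up.

Finally, the condensates may be gelling early. Watch what happens when two touch: rounding up means they are liquid and need more material, whereas lasting clusters suggest arrest. In that case, use freshly spun protein, fresh reducing agent, less crowder and a labelled fraction below 10%.

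Aim for droplets at least 3 µm across for spot bleaching. If they stay small, bleach whole droplets and compare similar sizes at the same age, remembering that this reports exchange with the solution rather than internal mobility.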